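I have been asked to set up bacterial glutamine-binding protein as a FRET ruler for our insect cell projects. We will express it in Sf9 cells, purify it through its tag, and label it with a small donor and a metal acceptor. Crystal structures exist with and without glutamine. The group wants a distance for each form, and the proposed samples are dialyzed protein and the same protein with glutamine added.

I should prove that the purified protein can switch before calling it open, and design a weaker pocket as a fallback. Maltose-binding protein from mammalian cells can stay closed through washing and ion exchange, apparently around a host ligand, despite binding maltose only in the micromolar range. The remedy there is W340A with 10 mM maltose. Support for that explanation is thin, and my protein and host differ, so I need my own test.

First, I will choose one pair that shortens on closure and one that lengthens. I will also make versions with a ligand-contacting residue changed, since W340A is specific to MBP.

Next, I will titrate each labeled protein and use occupancy = [L]/(Kd + [L]) to pick the closing concentration. About 35 times its own Kd gives 97%, so a weakened mutant will need more glutamine.

For both states, I will divide donor fluorescence with acceptor by that without. Dividing this ratio by the corresponding ratio for a construct with no acceptor site, then subtracting from one, gives E.

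The two pairs should move oppositely, plateau, and change by about the predicted amounts. If the native pocket passes, I can keep it. If both pairs sit motionless at closed values, I will suspect bound ligand ahead of faulty probes, because my supposed open distances would be off by the full movement. I will then use the mutant, or try refolding or bacterial expression, and test again. Bacteria also contain glutamine, so changing hosts guarantees nothing.

Finally, a response that is only somewhat small may reflect a spread of distances. I will average E = 1/[1 + (r/R₀)⁶] over a Gaussian and solve for its mean. A full width at half maximum of 8 Å is a starting assumption for short linkers, so I will also check 6–9 Å.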